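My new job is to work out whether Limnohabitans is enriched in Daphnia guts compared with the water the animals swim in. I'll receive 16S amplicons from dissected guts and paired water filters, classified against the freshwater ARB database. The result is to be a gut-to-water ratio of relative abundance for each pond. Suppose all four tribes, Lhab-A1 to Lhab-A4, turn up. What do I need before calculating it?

Ordinarily I'd adopt the nearest reference's label and add up the Lhab tribes, but that can count bacteria outside the genus. In one version of this database, Lhab-A2 holds two lineages: LimD, within Limnohabitans, and GKS16, related to Polaromonas. A flawless match still gives me only the shared label. If GKS16 were commoner in the water than in guts, it could hide a real enrichment, and the reverse could create a false one.

First I'll note the database version and set my defaults. Lhab-A1 and Lhab-A3 count as Limnohabitans. Lhab-A2 and Lhab-A4 go down as Comamonadaceae with their tribe names. Lhab-A4 stays out of the totals, as even realignment leaves its membership unresolved.

My ratio depends on the genus, and placing the Lhab-A2 sequences among named relatives is a workable way forward. I'll gather the tribe's references plus named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, because my sequences can't group with a genus that's missing. LimD is defined only by environmental sequences, so I need clones FukuN55 and PIB-25 as its markers. For GKS16 I need clones GKS16 and JEG.e1.

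Next I'll realign all of that together with the gut and water sequences in MAFFT. I won't lean on ARB's built-in aligner, and trying different tree algorithms wouldn't test the alignment anyway.

My check is one bootstrapped tree, read sequence by sequence for LimD or GKS16. It isn't established how well short amplicons resolve this way, so anything weakly supported stays undecided.

If my reads span the R-BT065 and Rho-BAL47 probe sites, I'll look there for corroboration. LimD has both targets and GKS16 has neither. Lacking R-BT065 alone wouldn't rule out Limnohabitans, since LimA lacks it too.

Then I'll calculate each ratio from Lhab-A1, Lhab-A3 and the supported LimD sequences, and show the remaining Lhab-A2 beside it for both guts and water.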